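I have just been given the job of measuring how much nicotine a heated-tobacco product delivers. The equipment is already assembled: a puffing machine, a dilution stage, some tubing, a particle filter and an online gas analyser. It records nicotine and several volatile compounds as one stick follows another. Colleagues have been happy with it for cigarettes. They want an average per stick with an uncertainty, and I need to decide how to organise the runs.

My main decision is which sticks to believe. Habit tells me to let the system settle, but here settling could mean coating the path with condensate that absorbs nicotine and gives it back slowly. Readings would sink and arrive late, and a tidy plateau would understate delivery. Good cigarette performance cannot rule that out. I want the first sticks on a clean path.

I will begin every run with short, washed lines and a new filter, and watch the sample flow. Too little dilution loads the filter, while too much buries nicotine's tail near the quantification limit, roughly 1 ppm for an FTIR.

Next I need a pilot of ten sticks or more, because support for this drift is only qualitative and my rig may differ. For each stick I will plot yield and lag, meaning the time of the nicotine peak minus that of acetaldehyde.

I will count from stick one and stop before either measure worsens, perhaps after three or four. My working cutoff, sensible but untested, is lag rising by more than one measurement interval or yield dropping by more than two standard deviations of replicate first sticks. Then I clean and start again. If timing and recovery stay stable, I can drop the restriction.

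For yield I will use Y = Q × ∫(C − background) dt, taking Q as total diluted flow and C as diluted mass concentration, both referred to one temperature and pressure. The tail goes in. Using peak concentration would only give me a ceiling.

Each short run supplies one average. I will report the mean and spread of those averages, with my cutoff.

Finally, I will see whether cleaning restores the original response, puff plain air to expose carryover, and compare with chromatography of pad samples, since a clean filter can still remove droplet nicotine. A heated cell is no guarantee, and I would have to test whether heating everything helps.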